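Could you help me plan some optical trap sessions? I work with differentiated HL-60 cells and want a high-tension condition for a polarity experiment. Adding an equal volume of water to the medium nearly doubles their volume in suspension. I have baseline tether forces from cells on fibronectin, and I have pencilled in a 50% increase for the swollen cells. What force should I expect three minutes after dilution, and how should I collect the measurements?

Tether force arises from the cost of drawing membrane into a thin tube against bilayer tension and adhesion to the cortex. Swelling need not raise that cost. Neutrophil-like cells carry many folds, which appear to release area at nearly constant tension. I would therefore expect an after-to-before force ratio near 1.0, even in cells with a low baseline.

1. Compare demand with supply. For a roughly round cell, A/A₀ = (V/V₀)^(2/3), so doubling the volume takes about 60% more apparent area. A neutrophil has roughly 100% to spare. Your dilution may well fail to provide a high-tension condition.

2. Pull tethers from each cell before dilution and at three minutes. Treat other cells with an isotonic sham. Measure volume separately at those times, preferably on fibronectin too.

3. Decide what rise would matter. If it is 10% in force, use the scatter in pilot pairs to plan enough cells for the confidence interval to exclude 1.10 when nothing changes. Confirm that your trap detects the drop expected from Arp2/3 inhibition.

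4. Calculate apparent tension as T = F²/(8π²κ), with F the force and κ the bending rigidity. If κ stays constant, a force ratio of 1.10 means a tension ratio of 1.21.

5. If force stays flat, try progressively stronger dilutions until it leaves the plateau, checking integrity by dye exclusion.

6. Credit a polarity effect to tension only where you have measured a tension change. Shape, curvature and osmotic side effects could all alter polarity, so also try confinement in isotonic medium.

Laboratories have obtained mixed results, and unfolding is an inferred explanation. Let your own paired readings settle the matter for your cells, bearing in mind that a flat result at three minutes could miss a brief earlier rise.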